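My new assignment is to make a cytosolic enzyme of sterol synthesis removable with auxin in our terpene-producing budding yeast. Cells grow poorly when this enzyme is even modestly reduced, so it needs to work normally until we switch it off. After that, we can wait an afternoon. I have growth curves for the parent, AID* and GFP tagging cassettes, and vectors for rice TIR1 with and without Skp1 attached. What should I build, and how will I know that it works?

The receptor matters most. I would have guessed that attaching Skp1 makes degradation faster and leakier, because it should help ligase assembly and improves depletion in fission yeast. In S. cerevisiae I should expect the reverse. Plain TIR1 is faster but can remove about a third of the target without auxin. The fusion leaves the baseline nearly intact and takes two to three hours. I need the baseline and have the time, so I will start with Skp1-TIR1.

1. I will build both receptors with the same medium-strength promoter, since strong expression promotes leak.

2. I will tag a terminus the enzyme does not need and consider capping the degron's outer end with Cup1, as in N-terminal Cup1-AID*, to reduce basal loss. I cannot assume another small protein would do the same job.

3. Tags alter signal, so my reference will be the identical tagged strain without a receptor. From background-subtracted fluorescence without auxin, I will calculate leak = 1 − F(receptor)/F(no receptor).

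4. I will add 1 mM NAA in early log phase and follow F(t)/F(0) for several hours. The receptor-free strain gets NAA too, because GFP signal can dip without degradation. A nuclear target would clear sooner and need sampling every few minutes with plain TIR1.

5. I will keep the least leaky design that meets my deadline.

6. I will compare tagged and untagged strains without auxin for enzyme abundance and product. Even with the fusion, healthy growth does not prove the tag is neutral.

7. I will try induction before and after the diauxic shift. Removing a competing enzyme tends to work best early, but arresting growth before the production pathway is on can cut the titre badly.

The receptor ranking rests on limited GFP reporter evidence and its mechanism is unknown, so my own time courses will settle the choice.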